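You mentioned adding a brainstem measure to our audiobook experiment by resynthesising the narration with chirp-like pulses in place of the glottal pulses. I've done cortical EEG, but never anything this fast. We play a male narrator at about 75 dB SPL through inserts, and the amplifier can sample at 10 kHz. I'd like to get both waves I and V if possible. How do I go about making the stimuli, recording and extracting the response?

I'd adapt Polonenko and Maddox's peaky speech method (eLife, 2021). Extract glottal pulse times with Praat, resynthesise voiced segments as harmonics that follow the original pitch and spectral envelope, and crossfade the unvoiced segments back in. Set the harmonic phases so low frequencies lead, and save the pulse times.

Use a short chirp suited to 75 dB, and expect a modest gain for wave V and little or none for wave I. Speech's strong low frequencies probably also drive the cochlear base, which wave I relies on, and a chirp puts that drive out of step with the high frequencies. The balance for your narrator is uncertain, so pilot it against zero-phase pulses, which may show wave I better. If a brighter voice is acceptable, try flattening the spectrum too.

Record at 10 kHz with passive electrodes, vertex against each earlobe, a forehead ground and impedances below 5 kilohms. Ear canal tiptrodes help if wave I is weak. Recline listeners and allow 30 to 40 minutes, as wave I needs much more data than V. Alternate stimulus polarity between segments to cancel artefact, and record a copy of the audio to correct clock drift.

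Filter causally from about 30 to 2000 Hz, raising the high-pass to 150 Hz for wave I. Cross-correlate the EEG with the pulse train in 10 second segments, weighting each by its inverse variance. After correcting for tube delay (about 1 ms) and referencing time to the chirp's high-frequency end, expect wave I near 2 to 3 ms and V near 6 to 8 ms.

Validate everything first with a few minutes of clicks and a clamped-tube run.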